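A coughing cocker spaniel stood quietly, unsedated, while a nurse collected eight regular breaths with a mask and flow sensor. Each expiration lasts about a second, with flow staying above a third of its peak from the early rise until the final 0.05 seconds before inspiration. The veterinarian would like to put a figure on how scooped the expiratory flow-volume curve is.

Since volume accumulates as dV = flow × dt, each moment receives space on a loop in proportion to its flow. A prolonged dribble of air, as can follow rapid emptying in severe bronchial collapse, consequently almost vanishes and needs measuring against time. This spaniel maintains substantial flow until just before inhaling, so there is no such phase to lose, and the loop represents its expiration well. Proceed normally: divide peak expiratory flow by flow at half the exhaled volume, and report the median of the eight breaths. Deeper scooping raises that ratio.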